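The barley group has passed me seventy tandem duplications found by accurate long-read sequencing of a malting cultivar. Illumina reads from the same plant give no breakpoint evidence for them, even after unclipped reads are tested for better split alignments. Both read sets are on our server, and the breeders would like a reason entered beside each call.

I can't assume these junctions resemble the reference. In humans, most unsupported duplications have distinctive but poorly sequenced junctions, although barley's proportions could differ. I'll assemble each allele accurately and verify it against spanning long reads. Then I'll measure the fraction of read-length junction windows that align better once the reference carries the duplication, and count real short reads crossing the assembled junction without errors. A fraction under 0.3 indicates an uninformative junction. At 0.5 or above, a count far below that of supported duplications points to poor sequencing.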